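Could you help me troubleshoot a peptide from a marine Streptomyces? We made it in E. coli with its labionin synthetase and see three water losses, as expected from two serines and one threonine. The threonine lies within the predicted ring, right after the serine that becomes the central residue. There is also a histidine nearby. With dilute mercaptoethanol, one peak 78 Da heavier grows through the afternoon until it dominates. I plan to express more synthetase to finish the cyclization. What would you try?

The position of your threonine stands out, because it puts dehydrobutyrine (Dhb) beside labionin's quaternary carbon. Although that site looks sheltered, ring formation can activate it, probably by distortion. Fully cyclized peptide could give exactly your growing peak, in which case more enzyme would fix nothing.

Settle the structure first. Check that iodoacetamide gives no +57.02 Da product and that the ring resists fragmentation. Then use hydrolysis, derivatization and LC-MS to tell labionin from lanthionine plus dehydroalanine.

Next, change the histidine to alanine, since some synthetases add it to Dhb with no mass change. Leave the threonine alone, because mutating it can redirect cyclization to lanthionine. In that background, make a linear control with alanines replacing both serines and the cysteine, and confirm its dehydration.

Expose both peptides, at 10 µM, to 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Compare adduct/(adduct + unreacted) at one and five hours. Steady labeling of verified labionin, with little or none in the control, supports activated Dhb. The precedent is narrow, so let this comparison decide.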